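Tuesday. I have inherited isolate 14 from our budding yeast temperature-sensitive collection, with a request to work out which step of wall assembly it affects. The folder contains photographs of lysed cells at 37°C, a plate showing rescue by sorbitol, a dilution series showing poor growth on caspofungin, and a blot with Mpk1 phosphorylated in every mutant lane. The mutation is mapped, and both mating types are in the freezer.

Before picking a step, I need evidence that assembly is faulty at all. A wall can fail because it is weak or because the cell pushes too hard. If 14 hoards glycerol, sorbitol would offset the pressure, Mpk1 would drive reinforcement, and caspofungin would take that protection away. The folder would look identical.

The causal test takes longest, so I'll start crossing in gpd1Δ and gpd2Δ today. A single deletion could give me a false negative. I'll make homozygous diploids, which should lyse more clearly and pick up fewer suppressors, then rescore lysis, drug sensitivity and Mpk1.

Meanwhile I'll measure internal glycerol per A600 in unstressed cultures, with wild type and fps1Δ as references. I also need digestion curves from washed log-phase cells in water, starting near A600 0.7, with 150 µg/ml Zymolyase 20T. Tubes without enzyme will reveal bursting from water alone.

If 14 digests faster than wild type, has normal glycerol and isn't rescued, I'll pursue assembly. If all three go the other way, I'll pursue glycerol handling. Mixed results leave the gene unassigned.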